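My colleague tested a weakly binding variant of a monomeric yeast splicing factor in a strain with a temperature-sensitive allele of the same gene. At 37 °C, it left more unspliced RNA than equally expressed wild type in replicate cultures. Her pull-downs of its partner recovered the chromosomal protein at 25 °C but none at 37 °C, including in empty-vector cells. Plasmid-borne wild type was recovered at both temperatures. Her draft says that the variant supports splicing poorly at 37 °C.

Her conclusion is sound. This design can mislead when the heated resident protein continues to occupy the partner. A weak binder then loses a contest that wild type wins, and looks worse than it would alone. In that case, she would need a depletion or deletion host.

Labs differ on how resident proteins affect such assays, so a reviewer should check the protein at hand. Her pull-downs do this. The chromosomal product lets go of the partner after the shift, even in empty-vector cells, where no plasmid product could have displaced it. Its recovery at 25 °C shows that she can detect it, and recovery of wild type at 37 °C shows that the partner remains able to bind. The factor is also monomeric, so masking through assemblies with itself is not a concern.

She can proceed with the normal analysis: calculate unspliced RNA as a fraction of spliced plus unspliced RNA, compare variant with wild type across replicates, and show the pull-downs alongside. No additional strain is needed.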